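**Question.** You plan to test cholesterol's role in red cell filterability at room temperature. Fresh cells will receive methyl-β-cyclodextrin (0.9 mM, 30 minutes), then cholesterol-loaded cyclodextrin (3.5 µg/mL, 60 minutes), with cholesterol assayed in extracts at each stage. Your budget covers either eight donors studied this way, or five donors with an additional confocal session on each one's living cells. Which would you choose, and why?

**Model answer.** The larger design infers that a system is repaired because its material is all present. Such evidence overstates rescue whenever working properly demands something more. In Arabidopsis meiosis, for example, broken chromosomes can look whole in the first division, probably because the pieces are held against their sister copies, and then fall apart in the second.

A normal cholesterol total is like that first-division view. Extraction discards all information about position, so incompletely restored cells would be accepted, and their poor filtration taken as evidence against a role for cholesterol. Extra donors would only make that mistake more convincing.

I would choose five donors with microscopy. This add-back returns all the cholesterol, yet the cholesterol-enriched domains at the rim do not return, and filterability remains about as poor as after depletion. I would label untreated, depleted and repleted cells in suspension with the cholesterol probe mCherry-D4, at 0.55 µM for 25 minutes at 20 °C. After washing, four minutes of attachment to poly-L-lysine and four of spreading, I would image immediately. Complete repletion requires untreated values for content, domains per cell face and the proportion at the rim.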